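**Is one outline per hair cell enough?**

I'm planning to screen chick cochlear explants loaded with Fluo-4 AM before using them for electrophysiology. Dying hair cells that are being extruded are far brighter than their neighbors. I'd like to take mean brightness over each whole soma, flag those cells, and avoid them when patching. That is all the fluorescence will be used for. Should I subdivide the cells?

Your readout is only a flag for cells that vastly outshine their neighbors, and that settles it. Subdividing matters when you want to measure how somatic Ca2+ changes with transduction. There, the lower soma dims after tip links break, while the punctate top looks unchanged, at least in example images and single-cell profiles, and could dilute the response. You aren't estimating that change, and some steady apical brightness won't conceal a glaringly bright dying cell. Draw one outline around each whole soma, flag the bright outliers, and patch elsewhere.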